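Measurements too coarse to separate a thing from its surroundings assign it signal that it doesn't own. I met this twice in today's reading.

Fluorescence correlation spectroscopy follows surface receptors through brightness fluctuations in a focal spot. That spot is far thicker than a membrane, so receptors travelling inside the cell can end up in the surface tally unless fitted separately.

Simulators, meanwhile, plot calcium by its depth in a lipid bilayer. Water mingles with the headgroups, so free, hydrated ions appear alongside bound ones. Counting direct contacts with the lipids shows which are actually attached.

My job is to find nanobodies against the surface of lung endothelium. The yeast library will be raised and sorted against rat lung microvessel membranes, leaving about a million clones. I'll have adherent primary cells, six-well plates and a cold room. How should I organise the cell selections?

A well's yield is equally coarse. Yeast gripping deposited extracellular matrix would be my internal receptors or hydrated ions, close enough to inflate the count. Brain microvessel membranes can carry matrix and produce libraries in which its binders predominate. I suspect that lung does likewise, and an irrelevant nanobody wouldn't tell me.

No reanalysis can purify a yeast pool, so I need physical subtraction. Collagen would probably miss too much, so I'll decellularize my own lung cultures without enzymes. Starting in round one, two matrix wells at 8 × 10⁶ yeast each will give over tenfold coverage. After two hours at 4°C, unbound yeast go onto cells. I'll count both recoveries and, unless matrix binding proves to be background, subtract every round until cell recovery is far ahead.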